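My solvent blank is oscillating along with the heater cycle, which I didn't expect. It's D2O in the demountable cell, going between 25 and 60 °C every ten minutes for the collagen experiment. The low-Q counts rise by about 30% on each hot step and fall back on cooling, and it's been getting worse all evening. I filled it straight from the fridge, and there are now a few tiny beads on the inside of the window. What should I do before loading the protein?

Degas the D2O and refill the cell, because those beads are almost certainly air bubbles. Cold water holds more gas, which comes out on heating. The bubbles scatter strongly at low Q, swell on each hot step and grow over successive cycles.

Warm the D2O to 65 to 70 °C in a loosely capped vial, then apply gentle vacuum for about ten minutes, with sonication if available. Keep it brief and cool it sealed in a full vial to limit uptake of air and H2O. Helium sparging also works. Clean and dry the windows, since dirt seeds bubbles, then fill slowly at room temperature, leaving no trapped air.

Run the blank for three or four cycles. The windows should stay clear and low Q should repeat, although a small reversible change in the flat background is normal. If bubbles return at the edge, or the liquid level drops, suspect the seal, replace the O-rings and tighten evenly. If they persist, try a stoppered quartz cell, or slight overpressure if your cell is rated for it.

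Don't heat or sonicate the collagen to degas it, as it denatures around 40 °C or below. Make it up in degassed buffer, or use mild vacuum without foaming, then spin briefly before loading. Use the new blank for subtraction, and recheck any earlier hot runs from this evening.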